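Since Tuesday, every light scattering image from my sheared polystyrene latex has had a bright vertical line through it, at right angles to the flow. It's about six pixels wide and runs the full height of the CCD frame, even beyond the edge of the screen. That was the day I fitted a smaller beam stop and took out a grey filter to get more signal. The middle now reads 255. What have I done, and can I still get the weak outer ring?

You've almost certainly saturated the CCD. Direct beam is getting round the smaller stop, and the overload spreads along the pixel columns as blooming or readout smear. Real scattering couldn't extend beyond the screen. Lasting damage is unlikely, and the ring should be recoverable.

To confirm, refit the grey filter and the old stop, and the line should vanish. If it persists with the laser off and the lens capped, have the camera checked.

For the ring, use the larger stop, carefully centred, and then take the filter out again. The stop only costs you the lowest angles. If the centre still saturates, cover that part of the screen with a matt black disc. Should a faint line remain, dim the laser and lengthen the exposure, since smear is worst at short exposures.

Keep the brightest pixels around 200, turn off automatic gain and gamma, and use 12-bit output if available. Average 50 to 100 frames at steady shear, then subtract a water-filled cell background taken with the same settings. If you need the centre too, record it separately with the filter in and scale the two dark-subtracted profiles where they overlap.

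Your images since Tuesday are probably usable for the ring. Mask the stripe and saturated centre generously before averaging, or they will look like flow alignment.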